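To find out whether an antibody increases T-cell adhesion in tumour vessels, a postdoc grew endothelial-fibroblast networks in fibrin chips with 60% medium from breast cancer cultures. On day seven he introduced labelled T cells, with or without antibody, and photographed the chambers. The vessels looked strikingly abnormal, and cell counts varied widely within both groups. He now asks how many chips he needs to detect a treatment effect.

These counts are a poor basis for a power calculation, because some networks may never have admitted T cells. Once conditioned medium reaches about half, vessels can look convincingly cancerous and express more tumour markers while conducting flow inconsistently. Extra replicates will not repair that.

He should rebuild the model at roughly one-third, added from day two with other supplements at standard final concentrations. Added VEGF and FGF should initially stop after day one in all groups, matching the regimen on which that fraction succeeds. A parallel pilot should retain them, as some laboratories do for perfusable ordinary networks. Both regimens need conditioned and unconditioned chips.

Evidence for this threshold is descriptive and comes from colorectal cells, so his breast line also warrants lower fractions and a matched cell-free control. He should select a condition whose vessels are tortuous, remain anchored and consistently transmit 70 kDa dextran on day seven.

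He can then randomise dextran-confirmed chips to treatment, count adherent cells per perfused vessel area, and calculate sample size from that between-chip variation.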